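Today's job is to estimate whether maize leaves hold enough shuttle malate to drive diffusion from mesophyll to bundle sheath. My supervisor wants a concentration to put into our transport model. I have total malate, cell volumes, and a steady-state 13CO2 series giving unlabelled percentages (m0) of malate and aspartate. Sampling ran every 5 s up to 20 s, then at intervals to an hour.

Aspartate shares its oaxaloacetate source with shuttle malate and is nearly all active, so the two should label together. That helps, because the hour-long plateau can also count slowly labelled malate outside the shuttle, giving me only a maximum concentration.

I'll fit malate m0 against aspartate m0 using each sample through 20 s. With intercept a, the active percentage is 100 − a, so total malate × (100 − a)/100 is the amount I convert to concentration.

The plateau could double my answer or barely change it. Reports disagree, so I'll run the model with both.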